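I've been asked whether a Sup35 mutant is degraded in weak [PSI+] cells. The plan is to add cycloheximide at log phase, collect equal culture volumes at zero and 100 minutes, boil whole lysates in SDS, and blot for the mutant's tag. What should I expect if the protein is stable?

A chase in this strain makes me pause, since a pool's size reflects every route in and out. Sister astrocyte pairs, for example, outlast the period of cell division, probably because they separate slowly.

To mislead me, though, some unnoticed route must cross the edge of what I measure. That happens with soluble Sup35: aggregates keep absorbing it, so a disassembly mutant must be judged against the wild-type decline, with Hsp104 inhibition restoring that decline.

But I'm boiling whole lysate, which dissolves the aggregates and counts both forms together. Capture may well continue, and it cannot change their sum. I'll run the ordinary chase, divide the final band by the first, and expect about 1 for a stable protein.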